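Dear student,

Anyone preparing mouse intestine would think it safest to scrape off the lining and freeze it quickly. Yet the transporter LAT4 can end up too degraded to detect properly, probably because scraping mixes broken cells with digestive enzymes. Washing the tissue and releasing the lining intact works better, although it takes longer.

Cloners meet something similar when they cool a finished DNA reaction to digest spare primers. Their polymerase, Dpo4, is still active, and converts those primers into duplexes that resist digestion unless it is removed first. In both cases, moving on to a colder step fails to preserve what was there.

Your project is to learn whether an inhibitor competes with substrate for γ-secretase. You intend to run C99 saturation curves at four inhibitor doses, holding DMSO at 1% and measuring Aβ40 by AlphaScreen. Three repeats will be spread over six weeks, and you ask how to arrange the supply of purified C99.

Six weeks invites making a stock and putting it away, which gives anything unstable in it a chance to become something else. Your C99 would correspond to the scraped lining or the finished DNA reaction, and aggregates probably to their unwanted products. One laboratory's experience is that frozen C99, particularly after a week at −80°C, still performs at saturation but gives erratic or stepped readings at low concentrations. Clumped Aβ probably holds donor and acceptor beads together. Since Km may err in either direction, you could invent competition or overlook it.

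Unlike those workers, you have no known culprit to wash away, so remove the wait. Purify C99 for every repeat, preincubating the solubilized membranes meanwhile for two to three hours at 37°C. Start all doses together as soon as the substrate is neutralized and quantified. A straight synthetic standard curve won't expose this trouble, so dilute your own low-substrate reactions stepwise, and check that each twofold dilution halves the calculated Aβ.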